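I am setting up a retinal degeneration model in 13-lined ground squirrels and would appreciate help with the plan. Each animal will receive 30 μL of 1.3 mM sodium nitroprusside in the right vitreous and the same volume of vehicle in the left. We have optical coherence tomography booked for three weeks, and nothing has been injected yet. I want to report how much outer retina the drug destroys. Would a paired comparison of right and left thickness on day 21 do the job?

At that dose, nitroprusside can also injure the vehicle-injected eye, so your comparison could shrink or even hide the effect.

Randomize some squirrels to receive vehicle in both eyes. Scan every eye before injection and on day 21, and calculate its loss as 1 − final thickness/baseline thickness. The drug effect is the mean loss in nitroprusside eyes minus the mean loss in control animals, counting each animal once.

Treat the dosed animals' left eyes as a second outcome, comparing them with those same controls. Evidence on this injury is limited, so measure it in your own cohort.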